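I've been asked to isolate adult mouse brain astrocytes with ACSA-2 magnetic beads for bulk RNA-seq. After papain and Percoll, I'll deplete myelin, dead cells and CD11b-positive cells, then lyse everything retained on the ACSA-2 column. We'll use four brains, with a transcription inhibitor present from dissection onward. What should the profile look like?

Digestion-induced stress genes would be the obvious concern, but the inhibitor limits new transcription.

What bothers me is that one yes-or-no rule defines the sample. Carried into a new setting, such a rule can merge unlike populations under one name. Helper T cells bearing CD25 and CD127 are mostly conventional in blood, yet can resemble regulatory cells in breast tumours, possibly because they are converting, so the blood rule mislabels them.

My column could similarly lump weakly labelled material with bright astrocytes. I suspect I'll get an astrocyte-rich profile with foreign transcripts that I might mistake for their own.

In flow sorts of this tissue, ACSA-2-intermediate events supply neuronal as well as endothelial RNA, even after viability, singlet, CD45, CD11b and O1 gating. Poor neuron survival therefore won't guarantee purity. Whether beads retain those events needs testing. I'll examine the eluate by cytometry for an intermediate population with its own scatter profile, and compare Snap25 and Pecam1 by qPCR against a high-only sort, where both should be very low. If the eluate carries more, I'll switch to sorting ACSA-2-high cells.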